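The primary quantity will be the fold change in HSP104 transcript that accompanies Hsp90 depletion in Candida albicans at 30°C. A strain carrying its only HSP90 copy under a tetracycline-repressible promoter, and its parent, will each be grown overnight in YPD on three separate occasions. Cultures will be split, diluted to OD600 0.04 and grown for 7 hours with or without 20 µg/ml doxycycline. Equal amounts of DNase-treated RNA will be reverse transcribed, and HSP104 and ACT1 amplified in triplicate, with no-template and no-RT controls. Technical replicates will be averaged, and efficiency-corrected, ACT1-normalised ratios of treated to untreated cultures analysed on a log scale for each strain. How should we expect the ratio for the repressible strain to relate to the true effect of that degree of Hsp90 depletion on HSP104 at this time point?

Besides repressing the promoter, doxycycline can bind iron and affect mitochondrial translation, so it might induce a stress transcript by itself. To mislead, it would need to produce a substantial fraction of the response to Hsp90 depletion. At 20 µg/ml in rich YPD it generally disturbs C. albicans little, and the treated parent measures this contribution directly.

Dilution into fresh medium also changes transcription, but both halves of each culture share that step, and seven hours allows the transient to pass. Depletion itself can slow growth and promote filamentation, which might shift ACT1. Any such shift would bias the ratio inversely, but it is likely to be modest beside the induction of a heat shock gene, and equal RNA inputs would expose a twofold change as roughly one cycle in raw ACT1 values. DNase treatment, no-RT controls and efficiency correction cover the main amplification artefacts.

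The repressible strain's ratio should therefore approximate the true effect of the depletion reached at seven hours. It will probably exceed one, because lowering Hsp90 releases restraint on Hsf1, while the parent's ratio should lie near one. Any small parental response can be subtracted on the log scale.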